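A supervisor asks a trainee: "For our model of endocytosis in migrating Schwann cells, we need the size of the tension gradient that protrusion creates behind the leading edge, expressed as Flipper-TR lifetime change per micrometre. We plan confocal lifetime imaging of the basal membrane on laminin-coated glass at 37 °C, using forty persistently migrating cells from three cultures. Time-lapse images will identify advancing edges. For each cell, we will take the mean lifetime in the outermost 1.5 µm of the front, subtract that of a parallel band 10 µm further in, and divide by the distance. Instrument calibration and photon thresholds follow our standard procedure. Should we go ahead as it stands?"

We want the gradient that protrusion creates, and what we measure is the difference between an edge and an interior region. Let's ask whether that difference would be zero if the edge were standing still.

Calibration and photon thresholds should handle instrument offsets and poorly fitted dim pixels. Temperature is fixed, and subtracting within each cell removes overall differences between cells. Forty cells from three cultures is a reasonable sample, but averaging cannot remove a bias that every cell shares.

Now we draw the cell from the side. The lamellipodium is only about 0.2 µm thick, well below confocal axial resolution, so our outer band contains both upper and lower membranes. Ten micrometres inward, the cell is usually thicker, and we collect a different mixture of basal membrane, upper membrane and any internalized probe. Flipper-TR also reports lipid packing, which depends on composition as well as tension, and our two bands differ in adhesion and membrane traffic. We therefore have good reasons to expect a lifetime difference at an edge that is not advancing. We do not know its size or sign, and it could rival the modest shift we expect from tension. Selecting only advancing fronts gives us no way to separate the two.

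The time-lapse images offer a reference, because they can also identify stationary edges. We can apply the same two bands to those, ideally at paused stretches of lamellipodium in the same cells, where the geometry is similar. Retracting tails would be a poor match because they have their own mechanics. The advancing slope minus the stationary slope then estimates the part associated with protrusion.

So we should add that paired stationary-edge measurement before going ahead. As the plan stands, we run a serious risk of putting an ordinary edge-to-interior difference into the model as the magnitude of a protrusion-driven tension gradient.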